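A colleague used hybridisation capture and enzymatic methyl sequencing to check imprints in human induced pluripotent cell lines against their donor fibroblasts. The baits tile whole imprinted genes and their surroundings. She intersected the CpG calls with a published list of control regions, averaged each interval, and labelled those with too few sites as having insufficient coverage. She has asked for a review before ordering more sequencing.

Go back to the unfiltered calls and plot each locus with 1–2 kb of flanking DNA and any spaces between listed intervals. Published coordinates can fragment or shorten the true region whatever the sequencing chemistry. The intersection may have removed plenty of informative CpGs, and extra reads there would be removed too.

Find adjoining runs near 50% in fibroblasts that drop sharply and reproducibly in affected lines. Combine intervals connected by these runs, and carry outer boundaries to the last CpG that fits. Leave other intervals alone, since blanket widening can mix in unrelated methylation. Reprogramming also alters nonimprinted DNA, so confirm consequential additions using heterozygous variants to show that one fibroblast allele carries the methylation. This also guards against edges chosen to flatter the effect.

Next, apply one final coordinate set to all samples. Average 100 × methylated/total reads across every CpG with 20 or more reads throughout, significant or otherwise. List each change alongside old and new scores and site counts. Only loci that still lack usable CpGs should keep the coverage label.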